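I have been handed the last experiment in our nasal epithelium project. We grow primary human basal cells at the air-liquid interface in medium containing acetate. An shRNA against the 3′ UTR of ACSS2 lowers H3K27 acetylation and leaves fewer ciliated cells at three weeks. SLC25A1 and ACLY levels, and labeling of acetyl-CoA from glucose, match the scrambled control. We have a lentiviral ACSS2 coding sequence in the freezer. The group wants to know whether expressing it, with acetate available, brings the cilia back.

First I need to decide whether this construct restores what was lost or substitutes something else for it. ACSS2 plus acetate is a risky rescue when the block lies in citrate export or cleavage. In airway basal cells short of SLC25A1, it can worsen ciliation even though ACSS2 raises total acetyl-CoA, possibly because the two routes feed different pools. For those cells I would restore the carrier, or supply citrate with a transporter to admit it.

Our hairpin targets ACSS2 itself, and the citrate route is working. Putting ACSS2 back repairs the very route we disrupted, so an ordinary add-back is right.

1. I will confirm that the construct lacks the targeted UTR, so that the hairpin cannot silence it.

2. I will give both scrambled and knockdown cells empty vector, wild-type ACSS2 or catalytically inactive ACSS2. The inactive version will tell me whether rescue needs enzyme activity.

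3. I will titrate the virus toward endogenous protein levels and check by immunoblot that the two versions are similarly expressed.

4. I will keep our usual medium in every arm and record its acetate concentration. The defect arose in that medium, so it should be corrected there.

5. Around day 2 after airlift, I will measure accessibility and H3K27 acetylation at the FOXJ1 promoter.

6. At three weeks, I will score ciliated area and FOXJ1 mRNA, along with goblet cells to catch a broader differentiation failure. I will repeat this across donors and score the images blind.

If only the active enzyme restores cilia, I can attribute the defect to lost ACSS2 activity. If neither version does despite good expression, I will suspect an off-target effect and try an independent hairpin. I can go ahead with the construct we have.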